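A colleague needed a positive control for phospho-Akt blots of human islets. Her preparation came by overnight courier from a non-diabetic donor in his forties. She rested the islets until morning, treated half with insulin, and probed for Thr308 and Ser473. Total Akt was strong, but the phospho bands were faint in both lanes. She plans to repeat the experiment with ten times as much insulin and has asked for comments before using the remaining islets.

More insulin is unlikely to help. Shipped human islets are often resistant to insulin and IGF-1, even without donor diabetes. Persistent mTOR/S6K1 activity inhibits IRS proteins, creating a block below the receptor. Her repeat should relieve that feedback during stimulation.

She should pick 150 recovered islets per condition into 1 mL of CMRL-1066 with 10% serum and about 5 mM glucose. The conditions are vehicle, 100 ng/mL IGF-1, the mTOR-lowering sensitizer MSDC-0160, and both agents, with the sensitizer piloted at 10, 20 and 50 µM. After 90 minutes at 37°C, she should wash cold and sonicate in lysis buffer with phosphatase and protease inhibitors.

The combination is her positive control. She should keep the lowest dose that clearly lifts phospho-Akt/total Akt above both vehicle and IGF-1 alone at both sites. If phospho-S6/total S6 does not fall, the dose needs revisiting.

Support for this rescue is limited, and laboratories differ, so she should also try a brief IGF-1 pulse after starvation. If that works reproducibly, she can omit the sensitizer.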